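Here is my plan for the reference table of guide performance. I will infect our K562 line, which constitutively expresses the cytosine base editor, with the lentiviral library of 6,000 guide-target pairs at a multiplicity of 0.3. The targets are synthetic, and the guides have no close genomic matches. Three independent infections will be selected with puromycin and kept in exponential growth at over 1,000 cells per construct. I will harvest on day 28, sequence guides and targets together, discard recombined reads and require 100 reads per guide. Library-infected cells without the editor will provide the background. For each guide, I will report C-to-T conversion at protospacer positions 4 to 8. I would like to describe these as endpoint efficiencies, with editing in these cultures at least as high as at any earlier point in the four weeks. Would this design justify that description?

"Endpoint" describes when you measured, whereas "at least as high as at any earlier point" describes a whole time course. Your design handles the measurement well. Low multiplicity limits multiple integrations, paired sequencing removes mismatched guides and targets, and the editor-free cells reveal background errors. With over 1,000 cells per construct and three infections, random drift should be small.

The argument for the time course is that a C converted to T, once fixed in both strands, is inherited and cannot be reversed by the editor. Repeated nicking might turn some edited targets into indels, though that is usually a minor outcome. But you are measuring a fraction of a growing population, so do cells carrying edits leave as many descendants as the others?

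The synthetic targets and lack of genomic matches make it unlikely that a particular edit affects growth. The editor itself is another matter. Cytosine base editors can deaminate DNA and RNA independently of the guide, and cells expressing the most editor will tend to be both the most edited and the most burdened. Cells that express little, or silenced it before editing, can gain ground while carrying intact targets. Puromycin selection for the library does not remove them.

Four weeks of exponential growth gives a small disadvantage time to matter. Suppose a fast guide has edited nearly all the active cells by day 7, and these make up 80% of its carriers. If their numbers fall by 5% a day relative to the rest, they make up about 58% by day 28. Editing has then dropped substantially without a single base reverting, while a slow guide may still be climbing. All three infections could reproduce this, and the editor-free control could not reveal it.

I do not know whether the burden in your line is that large, but a single harvest cannot exclude it. Keep the experiment, label the table "C-to-T conversion at day 28 under constitutive editor expression", and leave out the claim that editing was never higher.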